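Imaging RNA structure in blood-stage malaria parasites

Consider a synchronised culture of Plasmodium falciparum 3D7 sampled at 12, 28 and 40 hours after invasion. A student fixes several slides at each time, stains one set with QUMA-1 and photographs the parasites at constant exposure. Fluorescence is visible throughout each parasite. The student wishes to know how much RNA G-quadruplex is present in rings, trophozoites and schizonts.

Such images arise when the dye binds a target and brightens, and the camera records that light whatever the target was. In human cells, QUMA-1 selects RNA. In fixed P. falciparum, much of its fluorescence appears nuclear and is lost with DNase, while only some is lost with RNase. Whole-parasite intensity thus overstates the RNA contribution, however reproducible it is. Telomeric DNA quadruplexes may outshine the sparse RNA structures of this A/T-rich organism, although that is unproven. The evidence is limited and qualitative, so no correction factor exists.

The essential task is to identify the source on your own slides.

1. Digest fixed, permeabilised slides from each time point for one hour at 37°C, using either DNase (about 0.12 U/µl) or RNases A and T1. Include buffer-only, double-digested and unstained slides.
2. Apply 1 µM QUMA-1 with DAPI, which marks nuclei and reveals whether DNA digestion succeeded.
3. Quantify nuclear and cytoplasmic regions separately where they can be resolved. Compare treatments within a stage, since schizonts contain far more DNA than rings.
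4. Approximate each enzyme's sensitive fraction by (buffer-only − digested)/(buffer-only − unstained). Fluorescence persisting after double digestion points to nonspecific binding or an unfinished digest.
5. Accept as candidate RNA quadruplexes only the component that resists DNase and yields to RNase. Without digests, report fluorescence that probably includes substantial DNA signal, and make no abundance claim.

Stronger support comes from rG4-seq of DNase-treated, polyadenylated RNA, which maps reverse transcriptase stalls present in 150 mM potassium and absent in lithium. Report pyridostatin conditions separately, because this stabiliser multiplies detections severalfold. Most sites escape standard motif searches, and sequencing under-detects repeats, untranslated regions and rare transcripts.

Confirm candidates with purified wild-type and motif-disrupted RNA in both salts, where QUMA-1 faces no competing DNA. This establishes folding capacity rather than folding in living parasites. To examine function, introduce synonymous motif mutations and measure both transcript and protein.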